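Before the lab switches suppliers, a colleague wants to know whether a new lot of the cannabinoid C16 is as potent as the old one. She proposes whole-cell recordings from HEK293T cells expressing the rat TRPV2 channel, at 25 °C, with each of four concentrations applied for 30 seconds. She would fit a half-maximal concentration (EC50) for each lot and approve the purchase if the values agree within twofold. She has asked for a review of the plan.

The purchase rests on two EC50 values that this schedule cannot reliably supply. In HEK293T cells expressing rat TRPV2, C16 currents are small unless the cells have first been heated. Such heat priming greatly enlarges them, but at 25 °C they are still far from a plateau after minutes, even at the 100 µM solubility limit. Readings at 30 seconds would underestimate the steady currents, and agreement between two distorted curves would say little about the lots.

She needs both priming and a warm recording, because warmth alone only doubles the small unprimed currents.

1. Prepare calcium-free solutions with the chelator EGTA at 5 mM outside and 10 mM inside. Use one cell per coverslip, since heat can reach its neighbors, and alternate lots between coverslips.
2. Hold the cell at −70 mV without C16, and heat it once from 25 to about 60 °C at 5 °C/s.
3. Keep the solution at 42 °C. Hold at 0 mV and ramp from −100 to +100 mV at 0.4 V/s every second.
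4. Record the baseline, because this temperature can evoke current by itself. Give vehicle controls and untransfected cells the same heating.
5. Apply 10, 30, 60 and 100 µM C16, confirming that each response levels off before moving on.
6. Subtract the baseline and fit the Hill equation, I = Imax × cⁿ/(EC50ⁿ + cⁿ), where c is concentration, Imax is maximal current and n is the slope coefficient. Fit −100 and +100 mV separately.

Each result is an apparent EC50 for primed channels at 42 °C. If either curve still climbs steeply at 100 µM, its EC50 is unresolved and cannot support the purchase. Otherwise, she should compare the lots at matching voltages and apply her twofold criterion to those values.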